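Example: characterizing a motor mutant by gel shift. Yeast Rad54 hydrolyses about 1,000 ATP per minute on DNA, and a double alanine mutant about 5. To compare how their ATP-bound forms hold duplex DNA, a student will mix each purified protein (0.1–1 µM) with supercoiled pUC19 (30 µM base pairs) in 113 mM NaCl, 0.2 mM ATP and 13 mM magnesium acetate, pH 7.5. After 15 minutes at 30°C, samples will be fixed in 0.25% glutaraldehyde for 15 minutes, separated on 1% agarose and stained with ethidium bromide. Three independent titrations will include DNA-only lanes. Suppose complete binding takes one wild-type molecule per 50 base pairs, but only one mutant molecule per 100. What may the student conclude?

Let's ask what a gel shift assumes. It works best for a protein that stays in one binding state throughout incubation, so that fixation captures the state we put in the tube. Rad54 is a DNA-stimulated ATPase, so we need to check that its ATP lasts.

With 30 µM base pairs, complete binding takes 0.6 µM wild type. At 1,000 ATP per minute, that consumes about 600 µM per minute, and we supplied only 200 µM. Nominally it is gone in 20 seconds. Even 0.1 µM protein would use it in about two minutes. Hydrolysis will slow as ATP falls and ADP builds up, but the rate would have to average roughly a hundredfold lower at the endpoint to preserve most of the ATP for 15 minutes.

Now we do the mutant. Its endpoint is 0.3 µM, which consumes 1.5 µM per minute, or about 23 µM over the incubation. Nearly 90% of its ATP remains. When glutaraldehyde arrives, we are therefore fixing mutant in ATP and wild type in mostly ADP, presumably ADP-bound or nucleotide-free. Repeated titrations and DNA-only lanes will not reveal that mismatch.

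We should also ask what the endpoint means. Crosslinking traps complexes, and complete shifting at these concentrations can reflect active protein fraction, oligomerization or DNA coverage. A twofold difference need not be a twofold change in affinity.

The student may conclude only that half as much mutant gives a complete crosslinked shift under these conditions. The result does not show that its ATP-bound form holds DNA more tightly, because nucleotide state alone could explain it. We should repeat with both proteins in ATPγS or AMP-PNP, checking that the analogue binds and is not appreciably consumed, alongside ADP and no-nucleotide conditions. ATP regeneration would need to supply about 15 mM at the highest protein concentration, and would compare a cycling wild type with a nearly stalled mutant.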